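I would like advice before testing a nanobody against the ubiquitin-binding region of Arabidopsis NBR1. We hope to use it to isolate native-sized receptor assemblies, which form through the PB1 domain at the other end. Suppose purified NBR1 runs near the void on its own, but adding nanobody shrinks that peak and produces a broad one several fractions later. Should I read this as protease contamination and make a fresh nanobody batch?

Elution reflects the size of the whole assembly, so a protein can gain a binding partner and still come out later if it loses its neighbors. One ubiquitin-competitive nanobody does this to human p62, breaking up its PB1-dependent oligomers from the distant UBA domain. Nobody knows how. Your plant receptor may behave differently, but the distance between its domains is no protection you can count on.

Before replacing the batch, titrate 0–8 molar equivalents of nanobody into a fixed amount of NBR1, incubating for 2 h at 4 °C. Run nanobody alone too, and an assembly-defective PB1 mutant if available. Save every fraction for gels, and compare pellets and total recovery to exclude precipitation.

Shortened NBR1 bands would support your protease explanation. A late peak containing only nanobody would be free binder, leaving the lost NBR1 to be accounted for. If full-length NBR1 has moved later, conclude that the nanobody disrupts its assemblies, and screen for another binder before attempting your isolation.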